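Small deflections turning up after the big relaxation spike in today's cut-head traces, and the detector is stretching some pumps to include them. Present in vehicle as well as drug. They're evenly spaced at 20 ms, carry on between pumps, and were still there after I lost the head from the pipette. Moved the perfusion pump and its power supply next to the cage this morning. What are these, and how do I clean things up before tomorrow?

That's 50 Hz mains pickup, most likely from the pump or its power supply. Unplug the supply at the wall while recording with no head, and see whether it disappears.

- If it does, move both back and route their cables away from the headstage.
- If it persists, stop the flow and empty the lines, since saline carries hum into the cage. A drip chamber or gravity feed helps.
- If it's still there, ground the cage and microscope to one point, rechloride the bath electrode and unplug nearby devices in turn.

For today's traces, subtract a template of the hum taken between pumps, or raise the detection threshold above it, then reanalyse both groups identically and check the markers. Keep a notch filter as a last resort, because it can ring after the relaxation spike.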